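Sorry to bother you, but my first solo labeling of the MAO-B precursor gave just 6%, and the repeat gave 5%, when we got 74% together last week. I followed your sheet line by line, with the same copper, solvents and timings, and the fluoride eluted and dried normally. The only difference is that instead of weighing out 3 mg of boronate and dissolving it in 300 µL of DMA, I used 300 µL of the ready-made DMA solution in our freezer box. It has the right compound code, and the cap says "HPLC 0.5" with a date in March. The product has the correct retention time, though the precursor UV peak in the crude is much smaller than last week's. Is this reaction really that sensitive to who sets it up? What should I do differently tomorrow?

It's almost certainly the freezer solution rather than your technique. "HPLC 0.5" probably means an analytical standard at 0.5 mg/mL, so you added about 0.15 mg instead of 3 mg. That explains both the low conversion and the small precursor peak, and it's an easy mix-up.

For tomorrow:

- Weigh 3 mg of solid boronate and dissolve it in 300 µL of dry DMA just before use, since it can degrade in solution.
- Keep everything else the same, and check that the precursor peak returns to last week's size.
- Mark the freezer vial "analytical only" and tell its owner that 600 µL was used.

I'd expect something near 74% again. If it stays low, bring me both traces and we'll try fresh copper and DMA together.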